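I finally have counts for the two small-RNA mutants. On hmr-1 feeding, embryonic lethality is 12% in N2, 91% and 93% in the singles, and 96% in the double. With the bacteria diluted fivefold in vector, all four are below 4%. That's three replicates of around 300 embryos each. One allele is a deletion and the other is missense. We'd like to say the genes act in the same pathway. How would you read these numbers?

Both mutants look strongly RNAi hypersensitive, but these counts can't tell you whether they share a pathway. At full strength, the singles are already near the ceiling, so 96% in the double fits either shared or independent action. At fivefold dilution, everything is at the floor. The informative doses lie between, probably near full strength. With a clone this weak in N2, the singles may barely cross the threshold for lethality, so even a twofold dilution could overshoot.

1. Feed all four strains 100%, 85%, 75%, 67% and 50% hmr-1 bacteria, mixing with vector at matched density. The window varies with clone and conditions, so go lower if lethality stays high.
2. Include vector alone for each strain, and match plate batch, maternal age and feeding time.
3. Find the strongest mixture that leaves the more sensitive single at about 5 to 20% lethality, giving the double room to show an increase.
4. Repeat on three separate days, treating days as your replicates. Compare lethality at that mixture and, if the curves allow, the doses giving 50% lethality.

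If the double is clearly more sensitive than either single, the genes may act in parallel, although a partially functional missense allele could do that within one pathway. If it matches the stronger single across the transition, that supports a shared pathway, provided the deletion is null. A null of the second gene, or loss of the same endogenous small RNAs in both mutants, would strengthen the case.

For now, you can write that “both mutations enhance sensitivity to hmr-1 RNAi, and near-complete lethality in the single mutants precluded assessment of additivity.”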